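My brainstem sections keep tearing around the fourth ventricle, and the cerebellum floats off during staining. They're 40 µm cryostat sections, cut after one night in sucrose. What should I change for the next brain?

Give the next brain longer in sucrose, because one night often leaves the tissue poorly protected and prone to tearing. After post-fixing overnight in 4% PFA, keep it at 4 °C in 15% sucrose until it sinks, then in 30% until it sinks again. Allow two to three days in total for a mouse and three to five for a rat.

The floating cerebellum is mostly anatomy, since at many levels little or nothing joins it to the brainstem. Collect directly onto Superfrost Plus or gelatin-subbed slides, dry for at least two hours, and stain flat with gentle washes. Allow about 48 hours in primary at 4 °C with 0.3% Triton, as antibody now enters from only one face.

If tearing persists, its appearance points to the cause:

- Holes throughout the tissue suggest ice crystals. Freeze faster, in isopentane at about −45 °C or powdered dry ice.
- Tears confined to the ventricle suggest poor support. Blot off the sucrose, sit the trimmed block in OCT for 30 minutes to help fill the cavity, and avoid pulling on the choroid plexus.
- Cracks parallel to the blade usually mean the block is too cold. Equilibrate it for 30 minutes at −18 to −20 °C.
- Scores along the cutting direction point to the blade or anti-roll plate. Move to a fresh edge and clean the plate.
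- Soft sections that disintegrate in buffer suggest weak fixation. Use fresh PFA and post-fix for a full 24 hours.

If you need free-floating staining, embed the fixed hindbrain in 10 to 12% gelatin, fix the block overnight, then cryoprotect it. The gelatin holds both pieces together, so this is also your fallback if sections lift from slides.

Before freezing, nick one side of the ventral brainstem so you can tell left from right, and settle your cutting conditions on tissue outside the levels you need.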